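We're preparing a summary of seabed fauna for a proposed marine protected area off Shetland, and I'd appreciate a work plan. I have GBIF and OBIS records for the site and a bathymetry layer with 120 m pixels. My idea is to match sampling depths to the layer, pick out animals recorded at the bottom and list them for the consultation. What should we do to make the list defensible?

Be prepared for about half your records with depths to land below the mapped seabed. That happens in pooled northern European data despite very few failing a coarse contour test, so silent deletion could badly thin your evidence. Labs report differing losses, so first count bottom-dwelling and other taxa in a random sample with depths, before and after pixel filtering. Then apply the contour test and the pixel comparison in that order, allowing for reported accuracy. Retain mismatches with a flag, outside the habitat split, and give the consultation a separate loss figure for each test.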